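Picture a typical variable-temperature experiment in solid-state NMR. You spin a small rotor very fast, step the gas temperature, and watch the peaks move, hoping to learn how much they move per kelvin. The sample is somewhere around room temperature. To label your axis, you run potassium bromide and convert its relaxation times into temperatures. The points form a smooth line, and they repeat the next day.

That line can match your gas steps and still overstate the span by half. Bromine's shift may even read ten kelvin away. Relaxation is simply insensitive here. Some labs see better agreement, so test your own probe.

At three or more settings, keeping your spinning and flows, measure both relaxation and the drift-corrected shift, which falls 0.025 ppm per kelvin. Then run sealed neat methanol. Its peak separation Δ, in ppm, gives T = 409.0 − 36.54Δ − 21.85Δ², up to about 330 K. Trust methanol when a second span agrees within a kelvin or two. Failing that, report every scale's slope.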